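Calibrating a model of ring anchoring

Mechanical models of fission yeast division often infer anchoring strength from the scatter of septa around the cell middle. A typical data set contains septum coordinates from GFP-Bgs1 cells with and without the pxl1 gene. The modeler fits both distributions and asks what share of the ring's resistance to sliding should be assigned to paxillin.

A fitted parameter inherits the biology of the strains behind it. GFP-Bgs1 partly corrects sliding and septation in pxl1Δ, whereas wild-type positioning has little room to improve. The distributions move closer together, and even an excellent fit will probably assign too little anchoring to Pxl1. A more stable or active Bgs1 might explain the rescue, but this is unproven and should not be built in as fact.

Calibrate on cells with untagged Bgs1. Stain both genotypes with Calcofluor White, measure length L and septum-to-nearest-tip distance d, and fit the distribution of 100 × (L/2 − d)/L. Expect roughly a third of mutant septa, and almost no wild-type septa, to exceed 10%. Process the tagged pair alongside to see how far the parameter shifts. Do not borrow a correction factor, since the evidence covers only one construct.

If new measurements are impossible, label the parameter as specific to GFP-Bgs1 cells and probably too low. Check before extending the fit to other ring mutants, because one rng2 allele reportedly benefits from the same fusion.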